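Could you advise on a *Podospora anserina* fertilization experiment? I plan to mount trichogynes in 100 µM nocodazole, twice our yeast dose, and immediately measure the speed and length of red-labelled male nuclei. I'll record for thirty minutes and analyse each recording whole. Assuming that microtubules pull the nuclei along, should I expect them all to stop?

Natural pauses at septa often get mistaken for arrest, but analysing whole recordings guards against that. I'd look instead at how you chose the strength, which is scaled from a different subject. Even a generous margin can fall below a new subject's threshold, making it seem unresponsive. Filaments stiff enough to make a rat withdraw its paw often get no flinch from its chin during feeding, though stiffer ones do.

Your doubled dose could be such a filament. Bundles may remain, so don't count on arrest, and moving nuclei might lead you to abandon a correct hypothesis.

*Podospora* can keep bundles at 175 µM, and stripping them immediately can take around 350 µM. That is unexplained, and experience differs between labs, so verify it. Use tubulin-GFP females, and try 44, 88, 175 and 350 µM with your usual timing. Dissolve the drug at 10 mg/mL, so that the top dose brings only about 1.1% DMSO, and match that in controls. Choose the lowest concentration that empties trichogynes of bundles, and test your prediction there.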